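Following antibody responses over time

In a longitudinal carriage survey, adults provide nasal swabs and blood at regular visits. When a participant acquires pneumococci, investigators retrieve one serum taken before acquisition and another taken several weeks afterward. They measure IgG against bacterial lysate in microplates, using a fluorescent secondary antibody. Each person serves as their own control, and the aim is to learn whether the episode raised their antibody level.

Such paired readings arise when antibodies induced by bacteria in the nose bind whichever antigens are present in the well. Nasal pneumococci grow as biofilms, whereas coating lysate usually comes from mid-log broth cells with a different protein composition. Pairing cannot recover binding to antigens that the well lacks. An apparently flat response should therefore be examined on biofilm lysate as well.

Begin by selecting a good biofilm former, since a weak one offers little advantage. Apply 0.1% crystal violet to washed, dried 24-hour cultures, rinse, extract with acidified ethanol, and measure absorbance at 595 nm.

Seed the chosen strain at 1:100 into a 100 mm polystyrene dish of Todd-Hewitt broth containing 0.5% yeast extract. Incubate without agitation for 24 hours at 37°C under 5% CO₂. Pour off the medium, rinse gently twice with PBS, scrape into 1 mL PBS, and centrifuge. Separately, pellet a broth culture of that strain at an optical density of 0.3–0.5.

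Treat both pellets alike with Tris-buffered saline containing 1% Triton X-100, deoxycholate, and SDS at 37°C until they clear. Match protein by BCA and inspect a stained gel. Coat separate wells overnight at 4°C with 2 µg/mL in PBS, keeping detergent carryover minimal and matched.

Run both visits on both coatings, trying dilutions around 1:1,000 to avoid saturation. Include negative control serum, because adult baseline samples are rarely naive. Subtract background and report the change on each coating, together with each sample's biofilm signal divided by its broth signal. That quotient is unreliable when broth binding is barely detectable. Compare responses with carriage density, and assess capsule binding with an unencapsulated derivative.

The evidence is narrow, especially for IgA, so verify the advantage locally. Dish biofilms only approximate nasal growth and are older than the broth cultures. The benefit is untested after vaccination or invasive disease, and identifying individual targets requires purified antigens.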